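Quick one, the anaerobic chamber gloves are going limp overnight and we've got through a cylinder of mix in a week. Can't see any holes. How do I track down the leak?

Suspect the gloves and cuffs first, since pinholes often only open when stretched.

1. Inflate the chamber until the gloves stand out, then shut off the gas.
2. Pass a hydrogen-sensitive leak detector, or brush soapy water, over stretched fingertips, finger webs and cuffs, then seams, cable ports and the relief valve. Tie off each sleeve in turn to see whether it deflates alone.
3. Check the airlock by leaving it under partial vacuum. If the gloves sag faster, the inner door seal leaks. Clean and reseat both gaskets.
4. Soap the regulator and line fittings with the supply on.

Replace leaking gloves, retape cuffs or patch vinyl, then repeat the hold overnight. Keep the room ventilated, and regenerate the catalyst before trusting the chamber with cultures.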